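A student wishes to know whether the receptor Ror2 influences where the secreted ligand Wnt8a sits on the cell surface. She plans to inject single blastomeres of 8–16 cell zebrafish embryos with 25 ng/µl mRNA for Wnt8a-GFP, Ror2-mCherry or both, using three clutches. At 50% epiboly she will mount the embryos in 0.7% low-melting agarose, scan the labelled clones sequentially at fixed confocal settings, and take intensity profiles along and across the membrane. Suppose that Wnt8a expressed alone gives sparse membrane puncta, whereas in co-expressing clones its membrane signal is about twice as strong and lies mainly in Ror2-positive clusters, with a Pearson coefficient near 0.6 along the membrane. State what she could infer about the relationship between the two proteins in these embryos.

The obvious reading is that Ror2 recruits or retains Wnt8a at the cell surface and concentrates it in receptor-containing clusters. The ligand changes in both amount and distribution when Ror2 is added: its membrane signal doubles, and most of it lies where the receptor is. A Pearson coefficient near 0.6 along the membrane indicates substantial, though incomplete, co-localization.

This reading would be undone if the fluorescent tags were drawing the proteins together. For that to happen, GFP and mCherry would have to meet and bind each other strongly enough to relocate much of the ligand. GFP has a weak tendency to pair with itself, but mCherry is a monomer derived from a distantly related coral protein, and the two have no appreciable affinity for each other. With the usual C-terminal receptor fusion, mCherry is also in the cytoplasm, while the GFP on secreted Wnt8a is outside the cell, so the membrane separates them. Any tendency of Wnt8a-GFP to clump by itself is already present in the ligand-only clones, which show just sparse puncta. The tags are therefore an implausible explanation for the change.

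The imaging comparison is also sound. Sequential scanning limits bleed-through, the singly injected embryos would reveal any that remained, and fixed settings make intensities comparable across the three clutches.

The straightforward interpretation holds. She can infer that, in these embryos, expressed Ror2 increases membrane-associated Wnt8a and gathers it into shared clusters. Confocal microscopy resolves a few hundred nanometres, so it does not itself demonstrate molecular contact, but the result is what ligand–receptor binding would predict, and it answers her question: Ror2 does influence where Wnt8a sits on the cell surface.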